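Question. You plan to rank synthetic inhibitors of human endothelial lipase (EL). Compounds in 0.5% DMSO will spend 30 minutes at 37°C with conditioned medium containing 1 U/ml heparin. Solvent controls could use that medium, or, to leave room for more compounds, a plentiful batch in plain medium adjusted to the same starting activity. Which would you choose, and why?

Model answer. The second option compares preparations that start alike but wait in different solutions. Substances keep reacting while they stand, so agreement at the outset guarantees nothing later. Even a trifluoromethyl compound can turn into a carboxylic acid over weeks of crystallisation from wet ethanol.

Here the changing substance is EL, and the solutions differ in heparin. Through an unknown mechanism, this dose shortens EL's half-life from roughly 25 minutes to 15, although the evidence is limited. Against the plain batch, an inert compound would appear about 40% inhibitory.

Choose the first option. Heparin protects EL from the inhibitor ANGPTL3 but hastens its spontaneous inactivation, so controls need the same 1 U/ml and the same 30 minutes. Rank compounds by 1 − (compound slope / matched solvent slope), after subtracting blanks.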